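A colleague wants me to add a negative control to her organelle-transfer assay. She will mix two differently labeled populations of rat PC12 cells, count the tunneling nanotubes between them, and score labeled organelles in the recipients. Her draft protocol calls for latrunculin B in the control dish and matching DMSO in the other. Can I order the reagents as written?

Latrunculin B would worry me in vegetative Dictyostelium AX2, where 10 µM makes nanotubes over ten times as common. But these are rat PC12 cells. In mammalian cells the drug usually suppresses tubes, and PC12 is a line in which it does, so I have no reason to replace it. The live counts she already plans will show the suppression in her own dishes, with no extra conditions needed. I'll order latrunculin B and keep the protocol as written, including its matched vehicle control.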